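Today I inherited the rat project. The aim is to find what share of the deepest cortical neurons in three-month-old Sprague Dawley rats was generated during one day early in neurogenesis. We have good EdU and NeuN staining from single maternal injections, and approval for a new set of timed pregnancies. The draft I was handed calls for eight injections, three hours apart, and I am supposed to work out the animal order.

The three-month endpoint is what matters here, because these pups have to be born alive and nursed after all that dosing. The draft considers only catching every S phase. In ICR mice at 15 mg/kg, four-hour spacing costs a little under half the pups at E10.5–E11.5 and nearly all a day later, whereas six-hour spacing on that later day allows viable litters.

I can't assume that mouse doses or dates transfer to rats, so I will order for a pilot first. I'll try four injections six hours apart, with one 24-hour window per dam, alongside single-injection controls. I'll count stillborn, abandoned and weaned pups. Heavy losses will mean fewer injections with longer gaps, and any other embryonic day will need its own pilot.

Only after finding a survivable schedule will I judge its coverage. At birth I'll compare labeled cell density against the controls. In adults I'll divide EdU/NeuN double-positive cells by total NeuN cells in the target layer, sampling front to back. I will size the main order from the pilot's weaning rate.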